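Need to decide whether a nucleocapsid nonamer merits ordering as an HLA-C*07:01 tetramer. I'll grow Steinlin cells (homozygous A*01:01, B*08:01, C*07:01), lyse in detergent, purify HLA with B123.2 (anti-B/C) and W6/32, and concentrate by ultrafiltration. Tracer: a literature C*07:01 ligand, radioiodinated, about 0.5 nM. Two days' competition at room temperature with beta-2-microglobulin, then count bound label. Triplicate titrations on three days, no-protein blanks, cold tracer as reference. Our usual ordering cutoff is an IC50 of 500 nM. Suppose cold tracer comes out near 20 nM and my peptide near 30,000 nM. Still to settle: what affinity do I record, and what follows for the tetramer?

Record an IC50 of about 30,000 nM (30 µM), effectively a non-binder to C*07:01, and do not order the tetramer. That is 60-fold above our cutoff and 1,500-fold weaker than cold tracer.

B123.2 also captures B*08:01, so could the counts belong to that allele? The assay only sees molecules that bind the tracer. To hide real C*07:01 binding, B*08:01 would have to hold most of the label at 0.5 nM, which is unlikely for an established C*07:01 ligand given their different anchor preferences. Cold tracer at 20 nM shows that binding is tight and competable. A peptide this weak is unlikely to form a stable tetramer.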